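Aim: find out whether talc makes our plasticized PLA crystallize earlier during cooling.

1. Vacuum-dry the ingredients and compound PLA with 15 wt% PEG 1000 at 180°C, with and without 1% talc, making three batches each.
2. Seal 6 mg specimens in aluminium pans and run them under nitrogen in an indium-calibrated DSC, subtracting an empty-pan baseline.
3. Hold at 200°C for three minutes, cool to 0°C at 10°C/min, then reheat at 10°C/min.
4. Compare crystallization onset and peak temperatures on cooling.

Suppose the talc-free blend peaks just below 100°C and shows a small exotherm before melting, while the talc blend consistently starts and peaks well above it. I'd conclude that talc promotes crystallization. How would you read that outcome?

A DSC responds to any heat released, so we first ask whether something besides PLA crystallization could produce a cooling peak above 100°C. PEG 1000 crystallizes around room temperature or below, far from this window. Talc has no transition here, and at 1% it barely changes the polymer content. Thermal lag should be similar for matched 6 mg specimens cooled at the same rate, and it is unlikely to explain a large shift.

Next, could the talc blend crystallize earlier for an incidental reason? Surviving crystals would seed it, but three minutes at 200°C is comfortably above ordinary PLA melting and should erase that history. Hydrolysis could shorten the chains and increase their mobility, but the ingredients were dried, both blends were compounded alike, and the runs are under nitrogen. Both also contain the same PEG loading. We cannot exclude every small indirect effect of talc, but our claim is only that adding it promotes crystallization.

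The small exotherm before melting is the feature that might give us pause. It suggests that some disordered alpha-prime crystals are converting to alpha, but does it tell us when they formed? It does not, since they could have grown during reheating. Nor can we assign the form from a cooling peak below 100°C, because that rule belongs to neat PLA, and PEG adds mobility that can let alpha grow at lower temperatures.

This would matter if we were turning enthalpies into percent crystallinity, since the two forms need different reference values and a wrong choice would bias the answer. Here we compare only onset and peak temperatures, recorded at the same cooling rate before any reheating. Neither needs a crystal form or a reference enthalpy.

Both temperatures move upward consistently across three batches, so I would accept the conclusion with no changes. Talc makes this plasticized PLA crystallize earlier at 10°C/min, most probably by providing nucleation sites.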